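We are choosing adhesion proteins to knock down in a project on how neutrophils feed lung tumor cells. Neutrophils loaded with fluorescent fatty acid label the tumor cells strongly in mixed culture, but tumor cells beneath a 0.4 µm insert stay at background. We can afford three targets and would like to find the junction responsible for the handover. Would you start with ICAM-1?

First establish that contact is needed, because your insert may also block large vesicles or lipid droplets. Incubate labeled, washed neutrophils in dye-free medium for 24 hours. Spin at 300 × g for five minutes, keep any floating lipid, and confirm that no cells remain. Give tumor cells this medium fresh, both unfiltered and 0.4 µm filtered, alongside matched inserts and a final-wash control. Image at 6 and 24 hours. If only unfiltered medium labels them, postpone the knockdowns, since contact is unnecessary. Large carriers would be plausible but unproven, so isolate and image them next.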